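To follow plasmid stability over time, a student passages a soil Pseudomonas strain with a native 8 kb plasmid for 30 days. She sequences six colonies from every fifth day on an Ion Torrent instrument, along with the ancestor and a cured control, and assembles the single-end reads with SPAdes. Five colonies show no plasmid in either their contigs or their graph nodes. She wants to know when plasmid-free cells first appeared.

**1. Have those five colonies lost the plasmid?**

She cannot tell yet. Whichever instrument supplied the reads, SPAdes can eliminate a fully sequenced plasmid from both outputs.

**2. How can she find out?**

She should map each colony's trimmed reads against its assembly plus the plasmid, then compare two ratios with her controls: covered plasmid bases over plasmid length, and median plasmid depth over median chromosomal depth.

**3. Which outcomes matter?**

Almost complete, ancestor-like coverage means the plasmid remains. Only deep reads without plasmid-specific coverage support a negative. Borderline colonies need PCR on the sequenced DNA.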